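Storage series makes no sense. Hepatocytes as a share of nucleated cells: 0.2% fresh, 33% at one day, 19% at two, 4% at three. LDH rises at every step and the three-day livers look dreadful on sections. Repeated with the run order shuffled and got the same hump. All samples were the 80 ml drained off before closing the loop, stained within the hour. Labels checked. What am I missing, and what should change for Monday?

Most likely you're sampling too early. Moderately injured livers shed hepatocytes straight away, while severely injured ones yield theirs later in perfusion, so the first 80 ml can rank them backwards. The worst cells may need sustained flow to detach, or those already loose may have disintegrated, releasing LDH but no longer counting as cells.

Next comes the denominator, since a flood of other cells would shrink the hepatocyte share. Dying hepatocytes may also break during washes, lose their marker or fall outside your scatter and viability gates. Finally, poorly flushed regions may retain their cells, which would show as patchy blanching and high portal pressure.

Before Monday, regate the existing files from all DNA-positive events, including dead cells. A growing population of small, marker-negative nuclei suggests lysis, more CD45-positive or endothelial events suggest dilution, and large, dim cells suggest marker loss.

On Monday, compare one-day and three-day livers, with a fresh control. Keep the 80 ml, then recirculate for three hours with volume and pressure limits constant, and collect that perfusate before any fresh flush. If timing is the problem, its hepatocyte share should rise with storage, and it becomes your grading sample.

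Mix both fractions well before sampling, because hepatocytes settle quickly, and stain one aliquot without washing, adding counting beads. Process another as usual to reveal handling losses, and make a cytospin to look for ghosts and bare nuclei. Measure ALT in the supernatant, as it is more hepatocyte-specific than LDH.

Report each cell type per gram of liver too. If absolute hepatocyte numbers fall even in recirculated perfusate while ALT rises, use enzyme release to rank damage, since a low count could then mean either a healthy liver or a ruined one.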